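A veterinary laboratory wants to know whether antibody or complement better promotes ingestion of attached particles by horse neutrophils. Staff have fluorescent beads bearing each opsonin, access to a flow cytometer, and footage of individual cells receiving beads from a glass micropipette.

Pipette feeding can trigger engulfment of beads that would stay outside in suspension, so reserve it for mechanics. Mix cells freely with beads at matched, subsaturating coatings, chill, and quench external fluorescence in half the sample.

If a fraction f is inside and keeps its brightness, while exposed beads retain a fraction r, the surviving signal is Q/U = f + r(1 − f). Therefore f = (Q/U − r)/(1 − r).

Here Q and U are background-subtracted means for all neutrophils, quenched and unquenched, and free beads supply r. Rank by f within each horse. Species may differ, so verify bead locations confocally.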